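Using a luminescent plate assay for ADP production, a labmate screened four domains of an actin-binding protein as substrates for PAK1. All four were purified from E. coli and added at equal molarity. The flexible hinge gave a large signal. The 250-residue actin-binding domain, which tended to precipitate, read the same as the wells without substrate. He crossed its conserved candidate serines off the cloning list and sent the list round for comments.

Recombinant domains can conceal sites that a kinase readily modifies in smaller pieces, probably through misfolding, and a plate reader misses these just as a gel would. How often is uncertain, so he should test roughly 120-residue pieces centered on those serines, cutting within the domain at loops. Any reproducible, kinase-dependent positive restores its conserved sites to the list, however much brighter the hinge is. He should then confirm the residues by mass spectrometry, including in native protein, where they could be inaccessible. Until short, soluble pieces also fail, the domain remains a candidate.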